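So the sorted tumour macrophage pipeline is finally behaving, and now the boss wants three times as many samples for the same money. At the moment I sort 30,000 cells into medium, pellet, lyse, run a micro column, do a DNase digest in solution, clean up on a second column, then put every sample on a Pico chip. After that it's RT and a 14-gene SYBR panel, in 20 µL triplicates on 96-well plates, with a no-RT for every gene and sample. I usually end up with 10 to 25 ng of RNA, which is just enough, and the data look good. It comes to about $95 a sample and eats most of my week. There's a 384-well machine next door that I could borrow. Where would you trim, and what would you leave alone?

Borrow the 384-well machine first. Going from 20 µL to 5 µL cuts master mix by three quarters, though I'd use 10 µL if hand pipetting is inconsistent. Keep the cDNA per well the same where volume allows, so weak genes don't drop out. Replace the fourteen no-RTs with one per sample, using your most DNA-sensitive assay, and go to duplicates for genes below about Cq 30. That takes you from at least 56 wells to around 30.

Next, drop the separate digest and cleanup column. Try RNeasy Plus Micro, whose quick DNA-binding spin may be enough at this input, or do DNase on your first column. Use an RT kit with DNA removal if the no-RTs worsen. Run Pico chips on only one sample in five, plus any poor sorts. If those were also your quantification, load a fixed fraction of each eluate, since you count the cells. Freeze lysates and extract in batches of 24, mixing the experimental groups.

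Leave the gating, the 30,000 cells, the RT input and the reference genes alone, because you have no RNA to spare. Sorting straight into lysis buffer saves a spin, but only try it if your sort volume won't exceed the buffer volume.

Compare old and new on six split samples before switching, looking for normalised values within about half a cycle. DNA removal varies with kit and cells, so include no-RTs for a gene assay that amplifies genomic DNA and a multicopy repeat, which is more sensitive. A weak repeat signal alone is fine. Roughly $35 to $45 seems plausible, but cost it before promising threefold, especially if the $95 includes sorter time.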